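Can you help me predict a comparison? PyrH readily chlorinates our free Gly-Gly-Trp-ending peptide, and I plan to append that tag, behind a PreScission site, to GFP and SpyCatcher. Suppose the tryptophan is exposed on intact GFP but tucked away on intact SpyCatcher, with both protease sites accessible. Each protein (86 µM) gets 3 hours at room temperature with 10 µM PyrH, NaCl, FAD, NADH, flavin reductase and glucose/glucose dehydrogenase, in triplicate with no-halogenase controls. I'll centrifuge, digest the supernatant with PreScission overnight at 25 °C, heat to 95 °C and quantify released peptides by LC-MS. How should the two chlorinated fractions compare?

Both will probably come out substantially chlorinated, and much closer together than their tryptophan exposure would suggest. GFP may still lead, but this protocol won't reliably measure chlorination of the intact proteins.

The reason is that nothing stops PyrH before the digestion. Centrifugation leaves the soluble halogenase, reductase, cofactors and NADH regeneration system in the supernatant. PreScission then releases SpyCatcher's hidden tag as a free peptide, which you know is a good substrate, and it sits with that mixture overnight at 25 °C. With only about nine tags per PyrH and an incubation several times longer than the intended reaction, even modest surviving activity could close much of the gap. The 95 °C step comes too late, and no-halogenase controls won't reveal this.

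Stop the chemistry at 3 hours by thoroughly desalting away the flavin and NADH, or by removing PyrH, before adding protease. Check the stop by spiking a distinguishable unchlorinated peptide into the digest. You should then see GFP well chlorinated and SpyCatcher much less so.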